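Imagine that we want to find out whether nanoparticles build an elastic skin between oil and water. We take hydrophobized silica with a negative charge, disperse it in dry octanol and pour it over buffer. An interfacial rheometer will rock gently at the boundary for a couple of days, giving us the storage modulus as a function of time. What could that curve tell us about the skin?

Most people would wait for a plateau and call the climb adsorption, but while they wait, the silica is sinking. You get a cloudy interface in about a day, and after two there is still no plateau, dry starting oil notwithstanding. The instrument is probably feeling sediment. A fifth or so of the particles can leave the oil in the first day, easily enough for many layers.

So find out how long you have. Prepare three standing samples, with particles in dry oil, in saturated oil and in dry oil above buffer. Give them the same wall material and oil depth as your cell, because a handy plastic tube can miss the settling. For the length of the experiment, watch for haze and deposit, and measure how much silica remains suspended.

Start with whichever condition lasts longest, and get your amplitude sweeps done before it begins to settle. Then seek separate evidence of adsorption, for instance a pendant drop tension below that of particle-free oil. With that evidence, call your early signal a film. Without it, report the modulus and leave its origin unassigned.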